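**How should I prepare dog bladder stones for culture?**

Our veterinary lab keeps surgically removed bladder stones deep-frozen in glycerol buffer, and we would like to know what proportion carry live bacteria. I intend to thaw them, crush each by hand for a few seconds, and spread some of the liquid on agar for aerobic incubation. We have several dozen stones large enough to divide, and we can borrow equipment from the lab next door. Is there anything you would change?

**Best answer**

Try a bead beater before you commit to hand crushing. With thawed human kidney stones, a brief grind leaves about a quarter of the beating-positive specimens looking negative, including some with high counts. I would expect trouble with canine stones too, though your own material will have to settle that.

Borrow an instrument and split your large stones into portions of equal mass, assigning them at random to the two treatments. Crush one portion as planned. Beat the other once for 15 seconds in a metal-bead tube. Use 1 mL of sterile 30% glycerol in phosphate-buffered saline for each, and take buffer-only blanks through both routes. Plate 10 µL, incubate everything alike, and multiply colonies by 100 for colony-forming units per mL. Compare both the counts and the number of positive stones.

If a blank grows, trace the contamination first. If crushing recovers as much as beating, keep your mortar. If beating recovers more, use it for the whole collection and treat any negative from crushing as unresolved.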